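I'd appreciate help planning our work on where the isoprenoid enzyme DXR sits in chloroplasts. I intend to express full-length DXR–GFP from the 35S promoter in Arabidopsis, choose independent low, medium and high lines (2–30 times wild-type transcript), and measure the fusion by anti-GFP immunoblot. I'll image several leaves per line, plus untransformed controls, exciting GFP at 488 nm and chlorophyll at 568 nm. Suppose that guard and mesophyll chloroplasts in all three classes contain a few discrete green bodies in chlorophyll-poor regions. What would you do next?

A newly made DXR–GFP molecule is imported unfolded, loses its transit peptide, then folds and dimerizes in a crowded stroma. From there it may stay soluble, join an assembly, enter a membrane-bound pocket or aggregate. Any of the last three could look like a green body where thylakoids are sparse.

Simple overload by a GFP fusion is one possibility. However, stromal GFP ordinarily remains diffuse even when abundant, and overload should produce bodies mainly in the high lines. Their presence at about twice the normal transcript level, in two cell types, makes this unlikely to be the whole explanation. Transcript is only a proxy, though, and an anti-GFP blot cannot compare the fusion with native enzyme. A narrower concern is that weakly dimerizing GFP could link DXR dimers together, which the expression series cannot exclude.

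The molecule also experiences leaf excision, mounting and illumination. A few minutes in water should change little, and bodies present in the first scan of a fresh leaf are unlikely to result from handling.

The working interpretation is that DXR–GFP concentrates in discrete subplastid structures through a property of DXR. The most informative next step is anti-DXR immunogold electron microscopy on untransformed leaves alongside low and high lines, with an antibody specificity control. This tests whether native enzyme clusters and whether a membrane surrounds the bodies. An anti-DXR blot of soluble, membrane and detergent-insoluble chloroplast fractions would give true overexpression and reveal aggregation. If only the fusion clusters, a native-promoter, monomeric GFP version in a dxr mutant should follow, with stromal GFP for comparison.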